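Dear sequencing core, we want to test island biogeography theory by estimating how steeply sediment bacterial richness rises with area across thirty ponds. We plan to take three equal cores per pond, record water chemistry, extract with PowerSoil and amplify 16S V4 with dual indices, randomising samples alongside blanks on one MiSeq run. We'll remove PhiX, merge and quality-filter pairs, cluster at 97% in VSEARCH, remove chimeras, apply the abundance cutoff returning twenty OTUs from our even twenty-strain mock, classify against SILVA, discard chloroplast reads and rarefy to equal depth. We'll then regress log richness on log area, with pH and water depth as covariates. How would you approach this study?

A richness slope depends heavily on rare organisms, so I would look at which steps remove or invent them. Extraction and primer biases miss some taxa, but should act broadly alike across ponds. Humic inhibitors are largely handled by PowerSoil, while dual indices, randomisation and blanks limit the chance that contamination tracks area. Sediment also holds DNA from dead cells, which may raise richness, although nothing here suggests that it would do so in proportion to pond size.

The mock-derived cutoff does more than remove errors. Each mock strain makes up about 5% of its community, so you can raise the threshold until every artefact disappears without losing a real member. Sediment contains thousands of real taxa, many rarer than those artefacts. A cutoff of 0.1%, for illustration, would permit at most a thousand OTUs and probably leave far fewer. If larger ponds gain mainly rare taxa, the filter would erase that gain. It could even reverse it, because richer communities divide their reads more finely. Recovering twenty OTUs says nothing about this loss, and rarefying afterwards cannot repair it.

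Equal sampling also shapes the answer. Three cores per pond sensibly prevent effort from increasing with area, but they measure richness in a fixed amount of sediment. Larger ponds may hold additional taxa in habitats those cores never touch, so your slope need not equal the whole-pond exponent in island theory.

I would keep the field and laboratory work and make two changes. First, replace the mock-tuned cutoff with error-aware denoising before clustering, using the mock only to monitor residual errors. Second, report the slope as richness at standardised sampling effort against area, without claiming total pond richness. I am quite confident that the present cutoff risks flattening the relationship, though the size of that distortion is uncertain.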